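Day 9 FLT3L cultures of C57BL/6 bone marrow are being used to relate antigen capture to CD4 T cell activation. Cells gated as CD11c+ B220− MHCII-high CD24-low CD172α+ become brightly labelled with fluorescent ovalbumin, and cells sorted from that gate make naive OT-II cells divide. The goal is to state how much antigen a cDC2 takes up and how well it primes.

Sort the CD115− CX3CR1− cells within that gate, and make both measurements on them. The reason follows from how averages arise.

Let f be the fraction of the gate made up of CD115+ CX3CR1+ DC-lineage precursors, which also express high MHCII. If their arithmetic mean uptake is P and that of cDC2s is D, then:

Measured uptake = fP + (1 − f)D.

Since f can be one half or more and P far exceeds D, precursors can supply most of the fluorescence. They prime poorly, however, so a well of N sorted cells holds only about (1 − f)N effective stimulators. The two readouts largely describe different cells.

To bring f near zero, stain cold for CD115, which is labile, together with CX3CR1 and CD83. Set boundaries with fluorescence-minus-one controls and collect double negatives, keeping double positives for comparison. Divide the cDC2s into CD83+ mature and CD83− immature cells. Expect modest uptake with strong priming. Measure f yourself, because the estimate of half rests on limited evidence.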